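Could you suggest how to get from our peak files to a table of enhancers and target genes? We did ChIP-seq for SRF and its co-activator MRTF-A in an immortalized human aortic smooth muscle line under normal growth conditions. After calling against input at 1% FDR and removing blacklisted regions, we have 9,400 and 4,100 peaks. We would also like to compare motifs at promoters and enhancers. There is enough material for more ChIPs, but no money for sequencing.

Keep only the peaks that overlap open chromatin, and do this before assigning any genes. An FDR against input does not tell you how many sites will validate. For proteins like yours, a quarter or more of calls may lie in closed DNA and largely fail retesting. Most are distal, so they would go straight into your enhancer table.

1. Download DNase-sensitive regions for primary aortic smooth muscle cells. A close relative of your line will serve, and ATAC-seq is a plausible alternative.

2. Reduce each peak to its most enriched 250 bp and require direct overlap with that map. Treat both proteins identically, and save the rejects.

3. Draw 1,000 size-matched random region sets from input read positions. Your real overlap should be far above theirs.

4. Count losses separately for distal peaks and those centered within 500 bp of a transcription start site. Losing most of a list may signal a weak antibody or an unsuitable map.

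5. Randomly pick 10 to 15 regions each from kept peaks, rejects, and open regions without peaks. The last group tests whether openness alone gives signal. Run qPCR on two independent ChIPs, dividing each target's ChIP/input value by the mean for two negative control regions. Twofold or more counts as bound, and only kept peaks should commonly reach it.

6. Confirm that rejects have far fewer CArG motifs, active histone marks, and overlaps with the partner protein. If they resemble kept peaks or often validate, reconsider the map or the filter.

7. Assign targets from the kept sites, and search promoter and distal sequences separately for motifs.

You will sacrifice some real sites. Direct testing of rejected peaks is limited, and deep, reproducible data may benefit less, which is why step 5 matters. That step cannot exclude antibody cross-reactivity. Do not extend this filter to pioneer factors, heterochromatin proteins, or treatments that remodel chromatin relative to the map.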